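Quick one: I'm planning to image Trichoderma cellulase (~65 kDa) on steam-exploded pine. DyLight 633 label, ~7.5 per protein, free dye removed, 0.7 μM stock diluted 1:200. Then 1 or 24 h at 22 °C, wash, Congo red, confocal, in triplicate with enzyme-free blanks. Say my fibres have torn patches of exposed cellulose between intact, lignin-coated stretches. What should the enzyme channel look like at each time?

The dilution gives 3.5 nM enzyme, about 0.23 μg/mL. Assuming 1 mg of fibre in 1 mL, that is 3.5 pmol against very roughly 100–1,000 pmol of binding sites. The enzyme cannot saturate the cellulose, and much of it should be captured on the first accessible surfaces. Even so, this allows roughly thousands of molecules per square micrometre of outer surface, enough to image despite some self-quenching.

Digestion could erase the patches, but it would have to remove much of their cellulose. At roughly 0.01–0.1 cellobiose units per enzyme per second at 22 °C, 24 hours releases only 1–10 μg from about 500 μg. Most patches should survive.

Lignin also binds cellulase, and 7.5 dyes per protein may increase that sticking. Reversing the contrast, however, would require the smooth coating to capture more per unit area than frayed, porous cellulose, which is unlikely.

At 1 hour, expect bright torn patches and edges, largely matching Congo red, with faint signal along intact stretches. At 24 hours, expect much the same pattern, probably somewhat brighter and slightly deeper, with brightness levelling off as free enzyme runs down. Neither uniform coating nor wholesale loss of patches is likely. The blanks will show how much of the faint signal is autofluorescence.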